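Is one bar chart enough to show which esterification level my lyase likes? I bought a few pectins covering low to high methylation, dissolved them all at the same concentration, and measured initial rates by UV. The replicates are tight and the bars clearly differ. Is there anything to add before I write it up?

Add chain lengths and saturation curves. Purchased pectins vary in size, which for some lyases predicts rate better than methylation does. Run size-exclusion chromatography, then compare only products with matching profiles, or use about fifteen and regress rate on measured methylation, its square and number-average molecular weight.

Your bars also represent just one concentration. Methylation often alters Km much more than Vmax, so they could level out or swap places elsewhere. Test size-matched pectins over 0.01–2 mg/mL, fit v = Vmax·S/(Km + S), and check that Km and Vmax/Km support your claim.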